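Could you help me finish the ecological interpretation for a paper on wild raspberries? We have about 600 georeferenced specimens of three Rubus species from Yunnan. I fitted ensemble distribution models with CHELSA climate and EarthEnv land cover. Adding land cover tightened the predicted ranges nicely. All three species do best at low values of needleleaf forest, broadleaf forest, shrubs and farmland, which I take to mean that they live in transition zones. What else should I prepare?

Your priority is to find out whether those tighter ranges simply outline the places that are hardest to classify. EarthEnv is assembled from multiple maps, and its numbers partly express their agreement. A hillside given a different label by each source ends up with little of any class, just like a true transition zone.

Begin by gathering the important response directions for all three raspberries on one page. From your description, unrelated classes go down and nothing goes up, which is reason to continue.

Next, return to the complete download, set aside open water, and keep the top score in every pixel. That is its certainty, C = max(p1, ..., pK). Include classes you never modelled, or confidently mapped barren ground, for instance, could look doubtful.

Now prepare the figure that matters most: C and suitability side by side, with histograms of C for specimens and background points. Look for a downward shift at the specimens, since there is no recognised pass mark. Inspect the gorges and cloud belts carefully.

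If the shift appears and the suitable areas follow low C, drop the transition claim for now. You could say, "Favourable sites were poorly resolved by the land cover data, owing possibly to mixed vegetation, inadequate class definitions or classification errors."

To go further, visit some sites or examine detailed imagery from another source. Please don't substitute an evenness index from the same scores, as it climbs with disagreement too. Raspberries may well grow on edges, and there is too little ground evidence to say how large the artefact usually is.

Lastly, compare your ensemble with climate-only fits and with fits that swap land cover for canopy structure or productivity. Treat the swap as exploratory. Examine range size and overlap together with AUC, which can stay steady while a range contracts. A tighter map or a highly ranked predictor does not demonstrate better habitat information.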